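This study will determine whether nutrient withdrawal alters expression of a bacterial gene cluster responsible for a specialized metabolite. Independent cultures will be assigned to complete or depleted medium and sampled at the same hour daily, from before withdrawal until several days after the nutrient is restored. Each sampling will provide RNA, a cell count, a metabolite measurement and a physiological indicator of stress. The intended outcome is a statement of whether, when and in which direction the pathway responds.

Every gene in the cluster will be assigned a functional role and quantified with its own amplicon. No gene will serve as a proxy, and no cluster average will be calculated, because co-transcribed genes can respond in opposite directions or not at all. How frequently this occurs is poorly established, so agreement will be tested directly.

Provided that amplification is nearly perfectly efficient, ΔCq will be defined as target Cq less mean reference Cq, and log2 fold change as complete-medium ΔCq less depleted-medium ΔCq. Estimates and confidence intervals will be displayed by gene and day with metabolite per cell and the stress indicator, allowing roughly a day's lag.

A mixed model of ΔCq will include gene, treatment, time and all interactions, with culture and RNA sample as random effects. Divergence will be assessed from the gene-by-treatment and three-way terms, then checked using between-gene Cq differences and second amplicons.

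A pathway-wide response will be declared only if the genes agree. Failing that, each will be reported with its relationship to the metabolite. A finding of no effect will require every gene's interval to lie within a margin set before data collection.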